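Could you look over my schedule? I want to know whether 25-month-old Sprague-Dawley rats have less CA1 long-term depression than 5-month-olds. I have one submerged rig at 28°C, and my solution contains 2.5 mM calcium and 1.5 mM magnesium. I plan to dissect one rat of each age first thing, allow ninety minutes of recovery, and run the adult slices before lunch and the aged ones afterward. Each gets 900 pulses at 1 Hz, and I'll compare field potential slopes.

Please change the running order, because it could reverse your answer. These slices show no long-term depression (LTD) 1–3 hours after cutting. Between 3 and 5 hours, old tissue gives half the adult amount or less, and between 5 and 7 hours, both respond well and the difference mostly disappears. Your morning adults would look unresponsive beside your afternoon aged slices.

Here is what I would do. Use one rat per day, alternate ages, and start a timer at dissection. Aim to begin one train at about four hours and another, on a fresh slice, at about six. Mount each slice early enough to collect its baseline, and write down the actual start time. Keep those targets identical for both ages, and check as you go that neither group is slipping later.

Don't merge a rat's two recordings, since that would bury the early deficit. Compare the ages once using the 3–5 hour slices and again using the 5–7 hour slices, and show both comparisons in your main figure.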